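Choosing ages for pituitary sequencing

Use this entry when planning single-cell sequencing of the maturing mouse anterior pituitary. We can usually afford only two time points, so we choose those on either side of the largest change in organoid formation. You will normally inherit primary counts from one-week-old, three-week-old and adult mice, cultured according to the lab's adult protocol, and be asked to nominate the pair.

1. Repeat the counts before choosing. Our factor-rich adult medium depresses neonatal yield, which flattens the age curve and can misdirect the sequencing.
2. Prepare a second medium containing only supplemented base, RSPO1, EGF, SB202190 and cholera toxin at house doses. Expect many more neonatal organoids and roughly unchanged adult numbers.
3. Share at least three independent preparations per age between both media, using 10,000 cells per dome and identical schedules. Pairing separates medium effects from preparation quality.
4. Count before passaging and confirm that adult yield holds, because a decline would steepen the curve falsely. Check identity by staining for SOX2 and the absence of hormones.
5. Run single-factor omissions on three-week cells, since the sparse evidence covers only week-old pups and adults. Retain factors whose removal costs organoids, and check that mixture at every age to catch redundancy.
6. Choose the pair within one validated reduced medium. Examine yield per seeded cell and per SOX2-positive cell, because stem cell abundance also changes with age.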